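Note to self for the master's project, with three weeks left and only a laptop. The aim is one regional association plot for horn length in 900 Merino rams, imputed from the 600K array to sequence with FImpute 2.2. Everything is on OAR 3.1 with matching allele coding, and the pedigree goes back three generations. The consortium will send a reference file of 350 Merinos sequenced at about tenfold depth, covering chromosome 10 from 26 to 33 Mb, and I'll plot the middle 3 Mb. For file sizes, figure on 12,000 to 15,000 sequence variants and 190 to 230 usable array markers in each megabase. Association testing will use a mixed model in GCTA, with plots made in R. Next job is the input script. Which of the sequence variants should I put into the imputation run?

The whole 7 Mb holds 84,000 to 105,000 variants, so the first question is whether a laptop forces you to thin them. With 1,250 animals, that is at most about 131 million genotypes, or roughly 130 MB at one byte each. Even with several working copies it fits comfortably. Thinning or pruning for linkage disequilibrium would save little and could remove the variants at the top of your peak.

FImpute was designed around whole chromosomes of array genotypes in related livestock, so a short segment could deprive it of long haplotype matches. But you have about 1,330 to 1,610 array markers to match on, spaced around 5 kb apart, which is dense enough to pick up the short haplotypes Merinos share. That also makes the shallow pedigree unimportant, since population imputation can work from 350 animals of the same breed. Accuracy may fall near the ends, but your plot covers 28 to 31 Mb, with 2 Mb of buffer on either side. You could drop the sequence variants in those flanks and keep only the array markers, though that adds scripting to solve a size problem you don't have.

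The program also takes hard genotype calls, and tenfold sequence is noisier than an array. At that depth most calls are still good, and the weakness lies mainly in very rare alleles, which have too few reference copies to impute well and offer little power in 900 rams anyway. Routine filtering deals with that. Assembly and allele coding already match, so nothing here calls for a special selection.

Put in all the biallelic sequence variants from 26 to 33 Mb that pass ordinary quality control, using a conventional floor such as 1% minor allele frequency, which is seven copies in your reference. Include the usable array markers across the same span, impute it as one run, and cut to the middle 3 Mb afterwards. I am confident this will fit both your laptop and your three weeks.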